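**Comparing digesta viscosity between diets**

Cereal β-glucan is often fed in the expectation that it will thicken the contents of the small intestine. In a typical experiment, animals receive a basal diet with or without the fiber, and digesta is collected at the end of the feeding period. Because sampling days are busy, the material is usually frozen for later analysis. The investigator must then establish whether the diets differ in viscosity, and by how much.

The natural first choice is to thaw, centrifuge and measure the supernatant. This can make a large β-glucan effect disappear altogether, probably because freezing leaves the polymer aggregated.

Instead, centrifuge the thawed, mixed digesta at 12,000 × g for 10 minutes and prepare two portions of supernatant. Heat one in a sealed tube at 80°C for 10 minutes, then mix and cool it. Measure it alongside the unheated portion at one temperature and shear rate, and report both values. Samples containing β-glucan may thicken by one or two orders of magnitude.

Controls must undergo the same treatment, because their viscosity also rises, by roughly a factor of two. Within each basal diet, calculate:

Diet effect = heated treatment viscosity − heated control viscosity.

The result expresses recoverable thickening capacity and may differ from conditions in the gut, for which fresh, unheated samples are preferable. Evidence for the procedure is limited, and its usefulness for other fibers is unknown. Recovery can be checked by measuring a few samples fresh and again after storage.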